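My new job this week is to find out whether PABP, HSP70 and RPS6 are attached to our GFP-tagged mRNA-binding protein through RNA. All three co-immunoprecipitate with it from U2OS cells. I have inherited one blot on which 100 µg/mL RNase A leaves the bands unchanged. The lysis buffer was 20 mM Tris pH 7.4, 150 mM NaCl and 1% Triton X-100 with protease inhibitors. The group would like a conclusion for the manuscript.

I can't conclude much from that blot yet. Some messenger ribonucleoprotein particles resist this dose at 150 mM NaCl, apparently by burying their RNA. I need to loosen them with salt while the RNase is present, and I need untreated tubes to show what salt does by itself.

I'll lyse in the same buffer, pre-clear, and put 900 µL into each of six tubes. Pairs will get 3, 63 or 93 µL of 5 M NaCl, giving 150, 450 and 600 mM once topped up to 1 mL. One tube per pair will get RNase A at a final 100 µg/mL, and its twin will get buffer.

I'll try thirty minutes at 25 °C for all six. That timing isn't validated, and salt changes the enzyme's activity, so I'll check surviving RNA and adjust. Then I'll immunoprecipitate, wash everything the same way, and blot for the bait and all three partners. I want four independent runs.

For each pair, I'll divide the digested partner/bait ratio by the undigested one, trusting most the saltiest pair whose control still has the partner. A value near one at 150 mM that sinks at higher salt means a protected RNA bridge. Low values everywhere would mean an accessible bridge. If the control band also vanishes, I've learned nothing about RNA and will try something like 300 mM.

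A partner that stays throughout is probably held by protein, though perhaps indirectly, and I'll believe that more if another leaves in the same tube. Stubborn PABP will need an RNase I test, because RNase A barely cuts poly(A).

As a cross-check, I'll run low-salt and high-salt digests on sucrose gradients, where freed bait should shift to lighter fractions. Evidence on how common this protection is remains thin, so the manuscript sentence will wait for my own blots.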